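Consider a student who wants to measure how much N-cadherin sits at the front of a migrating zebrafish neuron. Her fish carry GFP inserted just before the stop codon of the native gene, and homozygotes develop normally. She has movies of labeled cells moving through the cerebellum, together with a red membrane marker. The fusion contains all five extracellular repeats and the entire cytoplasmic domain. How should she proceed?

You may remember replacing a cadherin's tail with a fluorophore and deleting EC2–EC4. We do that when a reporter is overexpressed on top of the native protein, where extra tails probably compete for catenins and can halt migration. Her tag sits in the native gene, so she has added no extra tails. This protein also has to do the cell's adhesive work.

She should use the full-length fusion as it stands. She outlines each cell with the membrane marker, subtracts background and divides the front third's fluorescence by the total.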